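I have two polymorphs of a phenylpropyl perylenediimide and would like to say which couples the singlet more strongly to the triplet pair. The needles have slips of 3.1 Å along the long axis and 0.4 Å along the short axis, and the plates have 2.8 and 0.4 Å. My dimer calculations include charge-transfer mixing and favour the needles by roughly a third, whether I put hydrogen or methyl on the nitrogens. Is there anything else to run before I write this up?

Yes, rerun both with longer caps. At your slips, hydrogens further along the chain can sit beside the carbons carrying the neighbour's active orbitals. Hydrogen and methyl both omit those atoms, so their agreement does not establish convergence. Restoring the contact can shift a coupling up to about twofold, and the direction varies with packing. Your lead of a third could reverse.

First, open the untrimmed dimers and mark the chain atoms closest to the partner's core. Rebuild each model to include them, keeping at least ethyl, with the crystal's chain orientation, slips and spacing.

Next, repeat your calculation with the same charge-transfer treatment, for both the bright and dark excitons.

Finally, compare each trimmed model with the whole phenylpropyl dimer at one level you can afford, and extend the cap if their couplings differ. Ethyl has had little validation against real substituents, so do this for both polymorphs.

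Name a winner only if the gap clearly exceeds the remaining truncation error. Any excitation and fission energies you obtained with hydrogen caps can stay.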